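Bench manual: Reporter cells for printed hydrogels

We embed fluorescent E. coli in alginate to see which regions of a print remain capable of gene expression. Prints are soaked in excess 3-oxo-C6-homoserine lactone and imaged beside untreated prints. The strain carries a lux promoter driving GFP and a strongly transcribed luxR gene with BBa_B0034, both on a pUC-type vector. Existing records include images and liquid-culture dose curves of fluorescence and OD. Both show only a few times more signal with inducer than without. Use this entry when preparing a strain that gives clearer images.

The most useful change is usually to make far less LuxR. This vector can supply so much that it activates GFP without inducer and also restrains the induced signal. Longer exposures or a brighter fluorophore amplify the unwanted glow along with everything else.

1. Measure a luxR knockout without inducer. If the glow disappears, continue. If it stays, address the reporter promoter or transcriptional readthrough, because lowering LuxR cannot remove it.

2. Replace the luxR ribosome-binding site with BBa_B0033, nominally 1% as strong. Make a large cut because a medium site may still leave a surplus. Also build a weaker version with an inefficient start codon, and retain the original for comparison. Keep GFP translation strong and identical in all three.

3. Titrate each strain in liquid from zero inducer to saturation. Extend the upper range, since the half-maximal concentration, EC50, may climb severalfold, or twentyfold or so with the weakest translation.

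4. Fit background-corrected fluorescence per OD to S = b + (a − b)c^h/(EC50^h + c^h). Here c is concentration, b is baseline, a is plateau and h is the Hill coefficient. Record a and b individually, because the plateau can rise while the baseline falls.

5. Pick the highest S(c)/b at the soaking concentration. Require c ≥ EC50 × 19^(1/h), which gives at least 95% of the response. Stop weakening once that margin is lost or the ratio levels off.

6. Compare the baseline with cells lacking GFP. If they are indistinguishable, the denominator is unreliable and the ratio may be inflated.

7. Confirm the choice in a print. The evidence is narrow, resting on BjaR in one E. coli strain, and embedded cells may behave differently.

Reassess if you move to a weak promoter, low-copy vector or unstable activator, where further cuts may cost output. Do not apply this to repressors, whose scarcity usually increases leak.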